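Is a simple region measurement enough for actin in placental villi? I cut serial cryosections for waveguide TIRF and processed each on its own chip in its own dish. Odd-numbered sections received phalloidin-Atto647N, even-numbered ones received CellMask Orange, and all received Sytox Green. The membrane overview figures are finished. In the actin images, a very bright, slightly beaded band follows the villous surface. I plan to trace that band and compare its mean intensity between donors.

Yes, that measurement suits these images. Bright beads of phalloidin signal would deserve suspicion if CellMask had been applied to the same section, because the two together leave dense deposits on waveguide chips. Your odd and even sections had their own chips and dishes, so the stains never met. Atto647N phalloidin does not produce those deposits by itself, and Sytox Green is a compatible partner.

The band also makes anatomical sense. The villous surface carries an actin-rich brush border, so keep its brighter stretches in the measurement. Trimming them away would discard real signal.

Trace the band with a fixed line width, skipping folds and tears. Confirm that the pixels are unsaturated, take the mean, and subtract the background from a nearby empty part of the waveguide. Compare only images taken with matching settings and comparable illumination. Average several villi for each donor, and treat the donor as your unit of replication. The even-numbered sections can supply structural context, while the intensities come directly from the actin images you already have.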